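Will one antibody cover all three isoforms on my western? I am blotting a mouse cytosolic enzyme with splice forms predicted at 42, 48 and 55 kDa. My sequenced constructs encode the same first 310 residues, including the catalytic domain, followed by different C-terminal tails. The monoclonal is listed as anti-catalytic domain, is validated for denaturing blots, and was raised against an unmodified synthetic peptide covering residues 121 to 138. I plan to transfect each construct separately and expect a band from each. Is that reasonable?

The usual approach is to expect a band from every isoform containing the listed domain, and its weakness is that the label may describe only part of the immunogen. When the immunogen continues into alternatively spliced sequence, a supposedly common-domain antibody can bind a tail and miss isoforms lacking it.

That cannot be the case with your antibody. Its entire immunogen is residues 121 to 138, well inside the 310 residues that your sequenced constructs share. Whichever part of that peptide it binds, all three proteins contain it, so your expectation is right.

Go ahead with the ordinary western. Run the three lysates beside an empty-vector lysate and a size marker, use the recommended antibody dilution, and look for bands near 42, 48 and 55 kDa in the respective lanes. The control will show endogenous enzyme and background bands. You have no need to build tagged versions or map the epitope for this purpose. If a lane comes up blank, check transfection, expression, loading and transfer first, as you would for any other blot.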